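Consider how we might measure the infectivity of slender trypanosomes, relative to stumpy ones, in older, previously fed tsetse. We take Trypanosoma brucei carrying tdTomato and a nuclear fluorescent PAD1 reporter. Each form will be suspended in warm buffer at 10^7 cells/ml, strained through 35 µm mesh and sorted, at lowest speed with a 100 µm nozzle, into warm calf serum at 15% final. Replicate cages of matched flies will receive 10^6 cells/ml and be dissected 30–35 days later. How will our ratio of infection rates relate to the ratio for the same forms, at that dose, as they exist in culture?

A slender cell first leaves its medium for warm, crowded buffer. It depends on continuous glycolysis and would deteriorate within minutes without glucose, selectively lowering slender infectivity. Standard trypanosome dilution buffer supplies about 20 mM, however, while consumption at this density is roughly 1 mM per hour or less, leaving ample reserve.

Crowding might also prompt stumpy differentiation, but that requires many hours of signalling, and resuspension removes the accumulated signal. A short wait should leave the cell slender.

It then passes through a mesh much wider than its body, experiences brief shear in the nozzle and lands in warm serum. Distorting the ratio would require substantial damage to one form in particular, which is unlikely with these gentle settings and similar handling. Sorting does dilute the cells, probably below the feeding density, so allow for gentle concentration and count motile cells afterwards.

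The measured ratio should therefore approximate that of the cultured forms at the same dose, provided the buffer contains glucose and feeding follows promptly. Confirm motility and PAD1 status at feeding. Since each fly ingests roughly 20,000 parasites, the result compares infection rates at that dose and should not be read as a ratio of per-cell infectivities.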